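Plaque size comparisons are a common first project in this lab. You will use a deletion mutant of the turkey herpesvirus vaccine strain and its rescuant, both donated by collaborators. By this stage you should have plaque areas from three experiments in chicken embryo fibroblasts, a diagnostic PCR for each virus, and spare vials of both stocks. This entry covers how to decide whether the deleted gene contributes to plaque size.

1. Sequence both assayed stocks in full, because a pair that passes PCR can still differ by a dozen or more protein-altering mutations.
2. Map the reads to the same reference and compare variants, including large deletions and foreign sequence. Anything unshared could alter plaques in every replicate.
3. Assign the phenotype to the edit if nothing else separates the stocks. Otherwise, request a pair from one clone and sequence it, since fresh constructs also acquire changes.
4. Until then, write that only the target was verified, so readers know other causes remain possible.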